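Can a convincing fit give a wrong rate? Chemists estimate how fast an electron hops across a molecule from its magnetic resonance spectrum. If they borrow a fixed line width from a molecule without hopping, they overlook narrowing that hopping causes, and may overestimate the rate. The adjustable number may be making up for the borrowed one. I thought of this on reading your proposal.

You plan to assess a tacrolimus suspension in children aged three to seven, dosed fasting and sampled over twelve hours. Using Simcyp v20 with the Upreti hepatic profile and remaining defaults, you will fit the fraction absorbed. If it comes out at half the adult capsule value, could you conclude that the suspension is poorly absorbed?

Your borrowed width is intestinal CYP3A4 activity, and your hopping rate is the fraction absorbed. Oral AUC depends on that fraction multiplied by the fraction surviving the gut wall, only about 0.2 for tacrolimus. Understate gut metabolism and the fit lowers absorption, so you could condemn a sound formulation.

You couldn't conclude it yet. In v20, Salem is paired with a maturing intestine, but Upreti with no intestinal ontogeny. That default can overpredict AUC about twofold, enough to explain your whole result, while Upreti in both organs may come close. Support is slim and other labs' findings vary, so test it. Refit with maturing, flat and Upreti gut curves entered by hand, keeping the liver and CYP3A5 ontogeny unchanged. Suspect the suspension only if absorption stays low under all three.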